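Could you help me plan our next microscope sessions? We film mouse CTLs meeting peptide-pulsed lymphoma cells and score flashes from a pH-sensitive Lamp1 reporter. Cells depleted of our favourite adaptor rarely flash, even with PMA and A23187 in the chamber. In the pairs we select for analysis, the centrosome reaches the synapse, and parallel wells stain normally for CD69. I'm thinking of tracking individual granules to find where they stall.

Test whether the cells hold and pull on their targets before you track granules. The drugs substitute for TCR signals, but strong secretion still depends on integrin engagement. CD69 induction and centrosome movement can both survive its loss, and selecting pairs hides every cell that failed to attach.

1. Score flashes per T cell with no stimulus, drugs, targets, and both. Subtract the drugs-only value from the combined value. Losing just that difference points to contact. Fewer flashes with drugs alone point to secretion, if controls respond clearly.
2. Mix differently dyed CTLs and targets 1:1, spin at 100 × g, incubate, and resuspend in 2% paraformaldehyde. By flow, divide two-colour events by all CTL events.
3. If contact looks faulty, measure ICAM-1 adhesion and use DNA tension probes, since cells can bind without pulling.

Laboratories disagree on how general this dependence is, so compare 10 µg/mL LFA-1-blocking antibody with an isotype in drug-treated control chambers. Confirm that your lymphoma expresses ICAM-1, because other integrins may serve instead. Book the tracking sessions once contact proves sound.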